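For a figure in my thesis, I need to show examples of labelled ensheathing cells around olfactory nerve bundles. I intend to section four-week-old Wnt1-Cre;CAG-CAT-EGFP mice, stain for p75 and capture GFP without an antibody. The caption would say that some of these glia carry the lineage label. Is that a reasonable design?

Yes. Your caption rests on positives, and this combination labels ensheathing cells.

Trouble arises when excluding a cell type. With P0-Cre, native CAG-CAT-EGFP misses receptor neurons seen by amplified ROSA26-lacZ staining, for reasons still uncertain. Exclusions warrant that extra reporter, plus stage-matched recombination tests for late or inducible drivers, which early Cre controls cannot replace.

Since outcomes differ across labs, verify that GFP in your p75-positive cells exceeds the background in identically treated Cre-negative tissue. Then make the figure with the mice you have.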